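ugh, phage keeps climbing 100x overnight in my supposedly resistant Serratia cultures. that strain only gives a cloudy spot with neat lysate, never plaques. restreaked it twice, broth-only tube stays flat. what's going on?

Your Serratia is probably only partly resistant. Phage can multiply in broth too inefficiently to form plaques, and a hundredfold rise with a flat broth-only tube points to real replication.

In order of likelihood, I would consider these causes:

1. The strain supports weak infection, or keeps producing a susceptible minority, which restreaking won't fix. Test several colonies separately in broth. Similar rises in all of them suggest it is a property of the strain.
2. You are selecting phage that overcome the resistance. Filter the overnight culture and titrate it beside the original stock on both strains. New plaques on the resistant one indicate a mutant or escape from restriction, and only the mutant keeps that ability after passage through the usual host.
3. Sensitive cells are coming in with the lysate. Streak some to check, and filter it at 0.22 microns.
4. The strain releases its own phage. Grow it without added phage and spot the filtrate on your indicator.

Start with the side-by-side titration and run the other checks the same day. Match the broth and plate temperatures too, as Serratia surface properties can change with temperature.

If you need a true negative, use a receptor mutant or another isolate, and accept it only once the phage titre fails to rise overnight in broth.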